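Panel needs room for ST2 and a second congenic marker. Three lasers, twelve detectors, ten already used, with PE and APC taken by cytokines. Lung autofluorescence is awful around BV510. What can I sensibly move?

Assuming violet, blue and red lasers, I'd put ST2 on BV421, because it is dim and needs a bright dye. Move whatever occupies that channel to a spare detector, and leave the cytokines alone. PE-Cy7 is the next best option for ST2.

The congenic marker is abundant enough for FITC, Alexa Fluor 700 or APC-Cy7. If BV510 is one of your spares, move viability there, so autofluorescent macrophages leave with the dead cells. That works provided you are studying lymphocytes. Combining lineage exclusion markers with viability can free another detector.

Stain ST2 before fixation, and check the new arrangement on digested lung with an unstained sample and an ST2 fluorescence-minus-one control.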